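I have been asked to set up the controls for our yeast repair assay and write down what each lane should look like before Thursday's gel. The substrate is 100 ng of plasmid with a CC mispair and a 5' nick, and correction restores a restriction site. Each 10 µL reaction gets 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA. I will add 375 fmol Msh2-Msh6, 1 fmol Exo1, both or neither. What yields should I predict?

The customary prediction is a constant polymerase background with repair stacked on top, but that would badly overestimate my Msh2-Msh6-only lane. Msh2-Msh6 suppresses strand displacement by interacting with PCNA, even when it cannot bind a mispair. I calculate 375/290, about 1.3 per trimer, so I expect nearly complete suppression.

With neither addition, I predict clear product from displacement, with one fragment slowed by its flap. With Msh2-Msh6 alone, I predict almost nothing. With both additions, product should return, now with both fragments at normal size. I will measure the Exo1-only lane without assuming its yield, and I cannot assume that the core and complete yields will match.

For Exo1 activity, I will compare the complete lane with the Msh2-Msh6-only lane, logging mature product and total cut DNA separately. I also want a spare Msh2-Msh6-only tube with PCNA raised well above 375 fmol. If product reappears, the blank reflects suppression. Competition for PCNA would explain this, but it is unproven, so I will keep it out of my conclusions.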